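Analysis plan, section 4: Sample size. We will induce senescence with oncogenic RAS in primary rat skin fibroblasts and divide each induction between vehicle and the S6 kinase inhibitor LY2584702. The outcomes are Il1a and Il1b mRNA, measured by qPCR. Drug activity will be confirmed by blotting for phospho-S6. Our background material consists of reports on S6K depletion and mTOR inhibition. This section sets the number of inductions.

We will plan for a 20% reduction (0.32 cycles), because effects borrowed from depletion or mTOR inhibition would probably be too large. In RAS-senescent human fibroblasts, LY2584702 suppresses phospho-S6 yet lowers these transcripts only slightly, while depleting either kinase lowers cytokines with little change in phospho-S6. A convincing blot will therefore not raise our expectation.

For 80% power at two-sided α = 0.025 per gene, we will run 9.5(s/0.32)² + 3 inductions, where s is the standard deviation of paired ΔCt differences. The 20% is a judgment drawn from one human model, so a rat pilot will check its plausibility and supply s.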